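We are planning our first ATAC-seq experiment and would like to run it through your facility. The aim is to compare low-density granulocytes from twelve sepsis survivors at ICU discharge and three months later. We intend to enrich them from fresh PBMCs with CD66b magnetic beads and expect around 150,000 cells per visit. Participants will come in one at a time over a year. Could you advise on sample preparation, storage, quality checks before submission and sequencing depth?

Settle the purification first. In sepsis, CD66b beads can also capture CD66b-low CD14+ monocytes, which count towards CD66b purity. Their share may differ between visits, and granulocyte maturity will change with recovery. Either could masquerade as chromatin remodelling. Record CD66b, CD14, CD15, CD16 and CD10 staining and a cytospin at every visit. Ideally, sort CD66b-high, CD14-negative cells, as CD15 can separate these populations poorly. Otherwise, deplete CD14 cells before selection and recheck composition. Pilot two or three samples, including a recovered patient, whose yield may be much lower and whose monocyte carryover is uncertain.

I'd recommend tagmenting each sample fresh, storing the purified DNA at −20°C or below, and amplifying libraries together at the end. Granulocytes survive freezing poorly, so frozen nuclei are a fallback only after a pilot comparison.

Start within two hours of collection and use Omni-ATAC on 50,000 cells, in duplicate where possible, tagmenting for 30 minutes at 37°C. Aim for over 90% viability, as dead cells and NETs raise background. Reserve one enzyme lot for the study.

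Before submission, check library concentration and look for a nucleosomal pattern without adapter dimers. Shallow sequencing of the pilot should show TSS enrichment above about 7, depending on annotation, and over 20% of reads in peaks.

Plan on 50 million read pairs per sample at 2 × 50 bp, keeping each participant's visits in the same amplification and sequencing batch. Please include processing times, cell composition and steroid exposure on the sample sheet.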